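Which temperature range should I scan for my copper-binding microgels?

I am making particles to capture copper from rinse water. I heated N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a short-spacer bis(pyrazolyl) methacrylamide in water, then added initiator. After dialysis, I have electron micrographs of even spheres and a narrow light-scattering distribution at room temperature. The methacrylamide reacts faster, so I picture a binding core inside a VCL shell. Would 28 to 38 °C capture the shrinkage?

Micrographs and room-temperature sizes can look equally good whether or not the particles contain VCL. Yours may contain almost none, so expect little or no shrinkage over any part of that range.

Reacting first does not guarantee that a comonomer acquires a VCL shell. In batch synthesis, short-spacer pyrazole methacrylamides can exclude VCL, and a 15 mol% feed can yield nearly pure comonomer spheres. Pyrazoles near the backbone may make the growing chains too hydrophobic for VCL to join, although this is unproven.

Check your product in this order.

1. Dry and weigh some dialyzed material. Record its proton NMR spectrum in deuterated chloroform with a known amount of benzyl benzoate.
2. Integrate a pyrazole signal above 6 ppm that avoids the standard and solvent peaks. Comonomer moles are n = n_standard × (I/H)/(I_standard/H_standard), where I is an integral and H its proton count.
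3. Neglecting crosslinker, calculate VCL moles as v = (m − nM)/139.2, with sample mass m in grams and comonomer molar mass M. Compare n/(n + v) with your intended 0.15.
4. Measure hydrodynamic size at 20 and 50 °C. Unchanged size with missing poly(VCL) signals indicates exclusion. Rising size and polydispersity suggest aggregation, which can hide collapse.
5. Run a full ramp only if there is a response. Confirm collapse through turbidity and fading poly(VCL) signals in heavy water, and check that cooling reverses it.

If VCL is missing, your best option is a long-spacer pyrazole methacrylate, which should follow the feed at 5–15 mol%. To keep your present monomer, use less, or add it about three minutes after initiating VCL and crosslinker. A delay reduces enrichment without removing it, so adjust the timing from measured composition. Take new micrographs too, because delayed addition can change particle shape.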